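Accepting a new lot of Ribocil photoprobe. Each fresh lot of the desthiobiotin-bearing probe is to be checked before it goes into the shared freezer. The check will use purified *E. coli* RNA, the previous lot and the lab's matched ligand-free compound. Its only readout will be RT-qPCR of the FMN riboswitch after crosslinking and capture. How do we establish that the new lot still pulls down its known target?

1. Run the ligand-free compound beside both lots at the same concentration. This matters most, because recovery above that control is what shows ligand-dependent capture.
2. Keep the probes as supplied. Preinstalled desthiobiotin can bring down unrelated RNA and is a poor choice for finding targets by sequencing, where tagging after crosslinking is preferred. This check reads one known target by RT-qPCR, so the control accounts for background and sequencing depth is irrelevant.
3. Incubate equal portions of one refolded RNA batch with each compound for 30 minutes at 37 °C, shielded from light. Shared RNA makes the lots comparable.
4. Crosslink together at 365 nm for 15 minutes, precipitate away free probe and capture on streptavidin. Identical handling keeps processing differences from looking like lot differences.
5. Calculate each lot's riboswitch recovery relative to the ligand-free sample, using replicates to show normal scatter.
6. Accept the new lot if it clearly exceeds the control and agrees with the previous lot within that scatter.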